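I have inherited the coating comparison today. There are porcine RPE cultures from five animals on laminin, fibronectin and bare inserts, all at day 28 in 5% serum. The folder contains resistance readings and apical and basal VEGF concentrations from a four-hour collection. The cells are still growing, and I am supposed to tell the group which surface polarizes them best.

Four-hour VEGF ratios can look flat or reversed in polarized cells on coatings, so I could wrongly pick the bare inserts. I need to see the membranes themselves. I will stain cross-sections for the basolateral marker BEST1, divide summed fluorescence by signal area on each side, and divide the basolateral value by the apical one. Above one means correct polarity. I will rank surfaces by the mean across animals, treating differences within animal variation as ties. VEGF will serve only as supporting evidence.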